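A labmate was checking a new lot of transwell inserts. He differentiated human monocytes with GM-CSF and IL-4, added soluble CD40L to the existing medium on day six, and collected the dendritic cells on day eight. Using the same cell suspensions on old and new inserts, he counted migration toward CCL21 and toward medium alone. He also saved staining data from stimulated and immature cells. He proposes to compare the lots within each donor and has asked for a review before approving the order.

His preparation is suitable, and he can proceed. Adding a stimulus to the differentiation medium causes trouble when that stimulus is TNF-α by itself, because the remaining IL-4 holds down CCR7. Such cultures need thorough washing and fresh medium with just GM-CSF and TNF-α as cytokines. He used CD40L, however, and CCR7 induced in that way is largely unaffected by IL-4. There is no reason to remake these cells.

The ordinary lot comparison should go as follows.

First, he should write down how large a difference the lab can tolerate, using its usual assay variation as a guide. This limit should be set before he calculates the result.

Second, he should confirm from the staining files that the cells were viable and had the expected dendritic cell phenotype. CCR7, CD25 and CD83, read against the immature sample, will show whether they matured.

Third, he should verify that both lots had identical cell inputs and assay conditions. A suitable setup uses 8 µm pores, RPMI with 1% human albumin, 500–1000 ng/mL CCL21 and a five-hour incubation.

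Fourth, he should average replicate wells and subtract the medium-only count from the CCL21 count separately for each donor and lot. Dividing by the number loaded and multiplying by 100 gives the net percentage migrating. He should also inspect the backgrounds themselves, since a faulty membrane may let cells through without chemokine.

Fifth, he should subtract the old lot's value from the new lot's value for each donor and calculate the mean difference and its confidence interval. Pairing keeps differences between donors from obscuring a difference between inserts.

Finally, he can approve the order if the whole interval lies within his tolerance and the backgrounds are acceptable. If the interval is too wide to decide, he should add donors using the same culture procedure.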